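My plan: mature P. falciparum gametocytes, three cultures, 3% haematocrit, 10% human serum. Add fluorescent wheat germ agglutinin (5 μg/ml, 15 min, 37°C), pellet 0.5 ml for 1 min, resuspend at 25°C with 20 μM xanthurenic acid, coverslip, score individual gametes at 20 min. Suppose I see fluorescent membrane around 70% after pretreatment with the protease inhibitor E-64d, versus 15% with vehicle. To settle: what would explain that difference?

I picture the gametocyte inside its red cell at 37°C while the lectin coats the outer membrane. The parasite itself is shielded, and a one-minute spin should leave it quiescent if kept warm. Cooling and xanthurenic acid then trigger rounding within minutes, followed by rupture of the vacuole membrane and finally the red cell membrane. By 20 minutes most gametes should be free, which fits the 15% still enclosed with vehicle.

Could the lectin clump cells enough to confuse the scoring? It is an agglutinin, and pelleting pushes cells together. However, 5 μg/ml is a low dose spread over many red cells at 3% haematocrit, with serum glycoproteins competing for it. I might see some small clumps, but both arms get the same labelling, and individually visible gametes can be distinguished from their neighbours' outlines. I can't see clumping producing a 55-point difference that depends on E-64d.

I also ask whether treated parasites might keep their membranes because they never activated. In P. falciparum those would remain crescent-shaped, so scoring round gametes largely excludes them. Toxic rounding would have to affect over half the scored cells, which is unlikely with an ordinary short pretreatment. Nor should resuspension undo the treatment, because E-64d enters cells and inhibits its targets covalently.

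The likeliest explanation is that E-64d inhibits cysteine protease activity needed for efficient rupture and shedding of the red cell membrane. The parasites activate and round up but remain wrapped in labelled host membrane, so escape at 20 minutes falls from about 85% to 30%. I would report this as impaired egress. The ring doesn't identify the protease or show whether the inner vacuole membrane has broken, and one time point covers either a delay or a lasting block.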